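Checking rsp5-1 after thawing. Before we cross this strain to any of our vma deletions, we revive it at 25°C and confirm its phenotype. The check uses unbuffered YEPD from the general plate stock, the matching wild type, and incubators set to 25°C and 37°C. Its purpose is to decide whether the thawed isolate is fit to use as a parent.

1. Streak both strains on the stock plates as usual. YEPD buffered to pH 5 would let rsp5-1 grow at 37°C, but these plates have no added buffer, so the standard test is valid.
2. Incubate one plate at each temperature for two to three days. The cooler plate shows that the cells are viable.
3. Accept the isolate if it fails only at 37°C while wild type grows, since that is its normal phenotype.
4. If it grows at 37°C, check the strain and incubator, because this medium does not explain it.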